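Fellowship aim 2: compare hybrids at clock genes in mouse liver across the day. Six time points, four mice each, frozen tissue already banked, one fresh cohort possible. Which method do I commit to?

Commit to S9.6 DRIP-qPCR on the banked livers. It works from frozen tissue, handles 24 samples affordably, and suits a quantitative comparison at known genes.

Pulverize 30 to 50 mg frozen, lyse in SDS and proteinase K, extract gently and restriction digest. Use about 4 to 8 µg DNA with 10 µg antibody per IP, with a matched RNase H control. Spike in a fixed proportion of Drosophila DNA carrying hybrids to track recovery.

- Assay Dbp, Nr1d1, Per2 and Bmal1, plus a constant positive and an intergenic negative. Bmal1 and Dbp peak in roughly opposite phases, which a recovery artifact would struggle to mimic.
- Process four batches, each with one mouse per time point, so batch cannot masquerade as rhythm.
- Measure pre-mRNA from the same powder, since reviewers will ask whether hybrids simply follow transcription.
- Fit a 24-hour cosinor across all mice, which uses your numbers better than pairwise tests.

DRIP-seq is better if the aim promises discovery, and a strand-specific version if antisense transcription matters. MapR or hybrid CUT&Tag may capture short promoter hybrids better, but depends more on nuclear quality. I would reserve the fresh cohort for MapR at peak and trough, as antibody-independent confirmation and your fallback.

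Before submitting, pilot spare tissue near ZT10 and ZT22 for a feasibility figure.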